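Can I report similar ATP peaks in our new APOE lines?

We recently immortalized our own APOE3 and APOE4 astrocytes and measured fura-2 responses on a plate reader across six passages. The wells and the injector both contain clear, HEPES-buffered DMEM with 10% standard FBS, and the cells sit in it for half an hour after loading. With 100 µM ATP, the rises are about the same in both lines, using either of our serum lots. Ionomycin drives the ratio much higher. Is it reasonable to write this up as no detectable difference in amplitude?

Best answer: A snap diagnosis of a buffer artifact would wrongly discard a usable result. That artifact occurs when cells move into plain saline, B27 medium or lipoprotein-deficient serum, where APOE3 responses can grow to APOE4 size in 2-5 minutes. Your wells and injector both hold complete FBS, and half an hour amply covers recovery from loading. The ionomycin response also argues against a ceiling imposed by the dye.

So yes, analyze and report it normally. Subtract the background at 340 and 380 nm, divide the corrected signals, and take each well's peak minus its baseline. Average the replicate wells for each line within a passage, and compare the six pairs of means. Include the confidence interval so that readers can see how large a difference remains compatible with your data.

Say that you detected no amplitude difference between these lines in 10% FBS. The expectation of larger APOE4 peaks has a narrow basis, and independently made lines need not share that behavior. Keep your conclusion to the cells and conditions you measured.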